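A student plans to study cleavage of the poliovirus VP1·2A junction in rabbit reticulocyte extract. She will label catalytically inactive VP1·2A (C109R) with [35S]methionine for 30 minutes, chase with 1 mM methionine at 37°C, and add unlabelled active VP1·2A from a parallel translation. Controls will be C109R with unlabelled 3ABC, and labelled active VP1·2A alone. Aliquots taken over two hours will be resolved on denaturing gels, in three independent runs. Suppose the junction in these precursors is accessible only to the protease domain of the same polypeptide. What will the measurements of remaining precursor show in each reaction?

The gel reports radioactivity at the precursor's size, so the added unlabelled enzyme and its own cleavage products are invisible. Continued labelling could hide precursor loss, but 1 mM methionine swamps the tracer, leaving at most a small early rise as labelled chains finish. Nonspecific degradation could mimic cleavage, but it should also affect the 3ABC control and would not give discrete VP1 and 2A bands.

The more interesting question is what she would see if the added protease could not cut any separate molecule. The mutant band would stay flat, just as it would with an inaccessible junction. The 3ABC reaction cannot distinguish these cases because 3C does not normally cut this site. However, self-processing of the labelled active precursor would show that the extract makes functional 2A, and 2A readily cleaves separate proteins such as eIF4G in reticulocyte extract. General inactivity is therefore unlikely. An eIF4G blot would support an argument from the data back to mechanism, but the prediction under your assumption does not depend on it.

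Labelled C109R mixed with active VP1·2A should remain near 100% of its starting level over the two hours, because its own protease is dead and the added one cannot reach the junction. C109R with 3ABC should be similarly flat. Only labelled active VP1·2A should decline, roughly exponentially, with VP1 and 2A appearing as it does. Some product will probably be present at the start of the chase from cleavage during labelling, and a misfolded fraction may remain uncut.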